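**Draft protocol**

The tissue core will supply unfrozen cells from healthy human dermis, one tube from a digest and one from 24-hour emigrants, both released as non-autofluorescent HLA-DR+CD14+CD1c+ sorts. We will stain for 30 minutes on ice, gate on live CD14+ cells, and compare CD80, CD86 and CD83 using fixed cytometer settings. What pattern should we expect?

**Comments**

Two collection routes can deliver different populations, whose differences then resemble change over time. Ocean surveys can miss regional warming, possibly because their ships drift toward colder routes.

For that to matter here, the digest tube would have to contain CD14+CD1c− macrophages, which can stay in tissue while CD1c+ dendritic cells emigrate. Labs differ on this, so check retention if you ever start from unsorted material. Your core already supplies CD14+CD1c+ cells from both sources, as this comparison requires, so the plain CD14 gate is sound.

1. Stain and gate as drafted.
2. Compare the tubes within each donor.
3. Expect higher CD80 and CD86 on emigrants.
4. Accept negative surface CD83, which this subset can show even when mature.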